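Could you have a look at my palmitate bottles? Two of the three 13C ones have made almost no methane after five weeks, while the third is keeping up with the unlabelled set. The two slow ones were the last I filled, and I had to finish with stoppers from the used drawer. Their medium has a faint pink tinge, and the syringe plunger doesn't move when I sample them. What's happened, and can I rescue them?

Oxygen has almost certainly got in, most likely through the used stoppers. The pink is resazurin showing that the medium is no longer reduced enough for methanogens, and a leak would also explain the lack of pressure. Being filled last may have contributed, if the medium picked up air as you finished. The healthy third bottle makes a problem with the 13C palmitate very unlikely.

They are worth rescuing, since much of the label is probably still there. Fit new butyl stoppers in the anaerobic chamber or under a gas stream, crimp, and flush the headspace for five to ten minutes with your usual oxygen-free N2/CO2. Leave about 0.3 bar overpressure and check the seal with soapy water. Doing that test before changing the stoppers will tell you whether they were the culprit. Then add fresh sodium sulfide or cysteine to about 0.5 mM. The pink should clear within a few hours, and you can repeat the dose once, but avoid more because excess sulfide is inhibitory. If the colour returns overnight, look for a chipped bottle lip or oxygen in the gas line.

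Once they have stayed colourless for a day or two, add about 10% fresh active inoculum, as the original methanogens and syntrophs may recover very slowly. Use the parent culture or a spare unlabelled bottle that has finished its substrate, to limit carryover of unlabelled palmitate. Don't add more palmitate, because it is inhibitory when it accumulates. Allow about the same lag as your good bottles had, plus a couple of weeks, and start again if there is still no methane.

If these are for SIP, treat the rescued pair as a separate set, because aerobes may have taken up some label while air was getting in. Save a sample of each before reinoculating so you can check. Harvest the good bottle on schedule with its controls, and if you have enough substrate, start two replacements and matching controls now with new stoppers.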